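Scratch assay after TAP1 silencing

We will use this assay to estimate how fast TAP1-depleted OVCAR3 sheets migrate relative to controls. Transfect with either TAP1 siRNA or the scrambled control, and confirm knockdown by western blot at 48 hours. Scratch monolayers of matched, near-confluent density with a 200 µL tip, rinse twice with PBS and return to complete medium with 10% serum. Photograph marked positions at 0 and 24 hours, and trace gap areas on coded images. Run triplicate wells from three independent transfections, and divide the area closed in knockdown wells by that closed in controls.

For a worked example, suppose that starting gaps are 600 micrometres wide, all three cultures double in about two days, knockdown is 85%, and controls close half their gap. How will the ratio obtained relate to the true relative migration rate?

The ratio will be a reasonable estimate of the true relative migration rate. With matched gaps and densities, area closed is proportional to edge advance. Controls advance 150 micrometres per edge, about 6 micrometres per hour, so a ratio of 0.6 would mean roughly 4 micrometres per hour. Half the control gap remains open, so complete closure does not cap their measurement.

Cells will divide in 10% serum, which could mislead if knockdown slowed growth. Here, however, the cultures double at the same rate, each gaining at most about 40% in 24 hours. That shared contribution may soften a difference slightly, but it cannot create one.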